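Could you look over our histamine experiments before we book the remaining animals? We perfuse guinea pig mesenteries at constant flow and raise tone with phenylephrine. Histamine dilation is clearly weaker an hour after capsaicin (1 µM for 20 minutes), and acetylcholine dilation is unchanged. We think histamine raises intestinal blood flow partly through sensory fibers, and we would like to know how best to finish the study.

Use the next animals to test whether capsaicin has removed endothelial nitric oxide (NO). The CGRP it releases can nearly extinguish stimulated NO within an hour, while substitute prostanoids preserve acetylcholine dilation. Histamine could thus weaken without acting on nerves. Support comes only from male rats in one laboratory, so guinea pigs need their own check.

1. In dedicated beds, maintain 10 µM indomethacin from 15 minutes before contracting with 70 mM KCl, swapped for equimolar sodium. Both are needed to expose NO. Deliver 100 nM acetylcholine for one minute, before and an hour after capsaicin or vehicle.

2. Follow with two minutes of 300 nM SNAP. Preserved donor dilation alongside reduced acetylcholine dilation identifies an endothelial deficit worth reporting.

3. Measure histamine responses at equal phenylephrine tone under indomethacin, with and without 100 µM nitro-L-arginine for at least 45 minutes. A vehicle-minus-capsaicin difference in percentage relaxation that withstands both inhibitors favors sensory fibers. Its disappearance suggests NO loss or a serial pathway.

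4. Cross-check histamine against 300 nM CGRP(8–37), omitting capsaicin.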